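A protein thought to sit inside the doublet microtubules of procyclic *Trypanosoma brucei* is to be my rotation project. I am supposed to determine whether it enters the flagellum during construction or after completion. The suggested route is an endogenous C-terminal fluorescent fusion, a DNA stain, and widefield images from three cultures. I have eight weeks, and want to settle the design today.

One fusion would usually do for location, but for timing I need both termini. In these cells, two related components of the ponticuli, the bridges within mature doublets, favour the old flagellum with N-terminal mNeonGreen. C-terminal tagging disrupts that enrichment, possibly through loss of the native 3′ untranslated region (UTR) or through interference by the tag. My protein might respond similarly.

First I'll look it up in TrypTag, since existing images cost nothing. Then I'll make separate N-terminal and C-terminal lines, confirming that the former keeps its own 3′ UTR.

Both will carry mNeonGreen. Original mScarlet matures slowly enough that an early protein can be invisible in most very young flagella. Two lines carrying it can agree and both be wrong.

I'll image the lines with identical settings and use the DNA stain to pick cells with two kinetoplasts and a single nucleus. The posterior flagellum is the new one. I'll trace flagella in phase contrast so that I don't skip dim ones.

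For each flagellum, I'll subtract background from the summed intensity and divide by length. The new flagellum's value over the old one's gives one ratio per cell, which I'll plot against new flagellum length for each line and culture.

Ratios close to one in both lines support entry during growth, although a fusion could enter without assembling. Old-flagellum enrichment in both supports late addition once I've excluded slow maturation.

If the plots differ, I can't just pick my favourite, because the N-terminal tag may alter timing too. I'll then need untagged cells, with an antibody or electron microscopy of the structure. Spare time would go to a C-terminal fusion retaining the native UTR, to separate regulation from tag interference.

Today I'll order primers for both ends and ask whether anyone has an antibody.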